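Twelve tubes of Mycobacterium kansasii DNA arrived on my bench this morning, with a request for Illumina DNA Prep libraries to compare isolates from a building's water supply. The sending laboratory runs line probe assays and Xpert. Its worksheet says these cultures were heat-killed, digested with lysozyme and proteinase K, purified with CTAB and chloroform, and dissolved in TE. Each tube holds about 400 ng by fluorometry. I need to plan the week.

Diagnostic lysis reagents are what would make me pause here. An alkaline GenoLyse lysate can sequence well, but I would precipitate it, bead-clean it and pilot it first, while an Xpert buffer extract can fail however much DNA it seems to contain. The worksheet shows that these samples met neither reagent. They are conventional CTAB extracts, so there is no new chemistry to qualify. I will dilute them to the kit's input range, prepare all twelve libraries, and make my usual checks of concentration and fragment size before pooling.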